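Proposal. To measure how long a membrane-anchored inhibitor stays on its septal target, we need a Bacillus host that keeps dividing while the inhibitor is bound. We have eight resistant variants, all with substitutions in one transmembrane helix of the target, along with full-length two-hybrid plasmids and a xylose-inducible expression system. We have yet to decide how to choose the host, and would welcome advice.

Review. The choice depends on showing that an association survives a mutation, and the handiest test measures it outside its normal setting. A reporter of that kind can look unaffected even though the partners no longer meet in their own cell. Nobody knows why, though overproduction may contribute.

Choosing by your existing plasmids could therefore give you a host that divides precisely because the inhibitor never arrives, leaving no residence time to measure.

Helix substitutions can eliminate recruitment while full-length colour looks normal, so choose by microscopy. Make each variant the sole copy at the native locus, and count the independently marked division rings that contain fluorescent inhibitor, checking that the fusion is intact and equally abundant. If a stable inhibitor segment localizes alone, retest two-hybrid binding with it. Take a variant that retains both recruitment and segment binding.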